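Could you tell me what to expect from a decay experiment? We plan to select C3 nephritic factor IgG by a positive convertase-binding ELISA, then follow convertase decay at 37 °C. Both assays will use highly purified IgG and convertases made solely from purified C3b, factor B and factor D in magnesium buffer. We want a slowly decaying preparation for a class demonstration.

You are using a binding score to anticipate activity, which can mislead when something suppresses that activity without abolishing binding. Properdin does this to some nephritic factors, probably by competition. They can stay ELISA-positive with 2 µg/mL properdin yet fail to stabilize in whole serum, which is why subtyping requires functional tests with and without it, backed by a titration.

That discrepancy needs properdin, and neither of your mixtures contains any. Independent and inhibited antibodies both stabilize the convertase in its absence, so either would serve. Select your IgG as planned and run the ordinary decay curve beside normal IgG. Expect a stabilizing antibody to leave more activity at late times, with no need to add a properdin blocker or titration.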